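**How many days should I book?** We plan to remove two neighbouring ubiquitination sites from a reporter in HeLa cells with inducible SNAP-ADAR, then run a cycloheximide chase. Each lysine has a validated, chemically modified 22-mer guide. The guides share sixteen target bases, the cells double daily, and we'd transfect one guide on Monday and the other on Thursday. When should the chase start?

**Best answer.** Your calendar has two agents taking turns at one spot. That helps only if the first stays put, and an agent that leaves a lasting change can depart as soon as it has acted.

Here the lasting change is the edit. Waiting probably frees no space, while Monday's editing fades after about three days in dividing cells. You could end up chasing protein that has regained one lysine.

Short stabilized guides appear to edit and leave, so overlap needn't cause competition, though the evidence is thin. Induce on Sunday and transfect both in one mix on Monday, starting at 2 pmol each per 96-well. Repeat both on Wednesday and start the chase on Thursday, adjusting for your reporter's turnover.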